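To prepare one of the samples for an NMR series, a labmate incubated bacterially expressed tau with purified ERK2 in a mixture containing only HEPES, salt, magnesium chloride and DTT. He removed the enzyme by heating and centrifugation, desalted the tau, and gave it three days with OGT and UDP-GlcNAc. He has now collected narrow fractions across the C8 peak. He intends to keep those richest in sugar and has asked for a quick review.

Measure every fraction by MALDI-TOF and pool those with the highest GlcNAc counts, just as he intends. The mean count is the mass gain over identically labeled, unmodified tau divided by 203 Da.

A kinase step ahead of OGT deserves a second look because C8 stops giving detectable sugar enrichment once tau carries even a handful of phosphates. Mixed phosphoforms probably conceal the small change in retention. When both modifications are wanted, enrichment therefore belongs before phosphorylation. His ERK2 mixture contained no ATP, though, so it was a mock treatment. The tau came from bacteria without phosphate and reached the column in that state. The usual separation applies, and no phosphate mass needs subtracting.

He should confirm that the count changes across the peak and set the cutoff according to how much protein the NMR sample requires. The poorer fractions can be lyophilized, desalted into ammonium bicarbonate, dried again and returned to OGT for another round. Nothing in this preparation calls for starting over or changing the order.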